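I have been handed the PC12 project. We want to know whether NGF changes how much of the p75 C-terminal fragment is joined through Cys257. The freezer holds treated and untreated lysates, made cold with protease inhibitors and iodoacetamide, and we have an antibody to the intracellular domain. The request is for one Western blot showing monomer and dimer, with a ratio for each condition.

My instinct is to leave out reductant, but this fragment can then smear and lose monomer signal, probably by aggregating, even with iodoacetamide. That could inflate my ratios. The usual 5% β-mercaptoethanol risks the dimer, so I will put 1% in every sample's buffer and heat them identically. That should clear the smear while sparing the transmembrane disulfide. Since the figure comes from one laboratory, I will first run one lysate at 0%, 1% and 5%, with empty lanes between, and check that 1% leaves both bands distinct.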